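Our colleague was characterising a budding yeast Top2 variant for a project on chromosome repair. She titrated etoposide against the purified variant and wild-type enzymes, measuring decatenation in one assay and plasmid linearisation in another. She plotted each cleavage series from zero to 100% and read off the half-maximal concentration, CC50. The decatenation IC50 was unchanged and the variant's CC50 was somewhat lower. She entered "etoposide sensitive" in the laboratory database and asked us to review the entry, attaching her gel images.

Most people would begin as she did, by lining up the half-maximal concentrations. That cannot establish sensitivity to a poison. Etoposide acts by stabilising cleavage complexes, and a variant may form very few of them while its catalysis is still inhibited normally. Its CC50 can even fall, because it describes half of a much smaller response. Stretching both curves to 100% removed the information that would reveal this.

The entry should read "potency retained, classification undetermined" until she has done the following.

1. Confirm that the reactions contained matched enzyme and DNA concentrations and that both titrations levelled off. Compare drug-free decatenation, since a poorly active preparation could imitate resistance.
2. Requantify the linear band in each lane as a percentage of input plasmid, and plot both enzymes on that common axis. This is the most important correction.
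3. Fit cleavage = baseline + A × c^h / (CC50^h + c^h), with c as etoposide concentration, h as the Hill slope and A as net maximal cleavage. Each enzyme needs its own drug-free baseline, because high spontaneous cleavage can disguise a weak drug response.
4. Divide the variant's A by the wild-type A and estimate the uncertainty from replicates. If A is small, disregard the apparent improvement in CC50, whose error may exceed its value.
5. Restore "sensitive" only if both height and potency are preserved. A markedly lower plateau or higher CC50 supports biochemical resistance. A loss of roughly fivefold or more is a guide to "markedly", but there is no validated threshold, and smaller losses should be recorded as partial responses.

The ambiguity of CC50 is mathematical, so it applies to yeast. Experimental support for this pattern comes from only a few bacterial variants, however, and she should check her call by comparing etoposide survival in strains that differ only at TOP2.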